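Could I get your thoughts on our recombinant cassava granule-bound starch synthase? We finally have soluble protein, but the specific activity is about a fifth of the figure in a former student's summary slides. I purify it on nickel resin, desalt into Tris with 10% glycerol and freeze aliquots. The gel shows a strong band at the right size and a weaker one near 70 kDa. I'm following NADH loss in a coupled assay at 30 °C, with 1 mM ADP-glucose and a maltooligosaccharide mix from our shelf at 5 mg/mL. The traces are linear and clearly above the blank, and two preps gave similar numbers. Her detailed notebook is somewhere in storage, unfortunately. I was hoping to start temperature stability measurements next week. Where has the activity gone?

Possibly nowhere. With two preps agreeing, my best bet is that she assayed differently. Check these in order on one plate:

- The primer may be poor, since this enzyme prefers long chains. Try amylopectin or glycogen at 2 to 10 mg/mL. Activity can jump at around eight glucose units, and your mix may be mostly shorter. That threshold is uncertain for cassava, so also compare maltotriose and maltooctaose at 10 mM each.
- ADP-glucose may be subsaturating, so compare 1 and 5 mM.
- Coupling may be limiting. Double the coupling enzymes, and keep the increase if the rate rises.
- Freezing may cost activity. Compare fresh with thawed protein when you next purify, and use fresh if it wins.

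The 70 kDa band is probably DnaK, too minor to explain fivefold by mass. A 5 mM Mg-ATP column wash usually reduces it.

Ask her which primer and units she used, but start the stability work regardless, since it measures activity relative to your own unheated control.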